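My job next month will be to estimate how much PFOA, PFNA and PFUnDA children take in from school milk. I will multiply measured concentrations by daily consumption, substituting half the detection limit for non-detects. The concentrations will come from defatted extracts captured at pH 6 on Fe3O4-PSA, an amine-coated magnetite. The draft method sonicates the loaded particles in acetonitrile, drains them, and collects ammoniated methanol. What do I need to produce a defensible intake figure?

My intake figure depends first on that drained acetonitrile. It releases long-chain PFAS from these particles, as methanol does, so the draft throws analyte away. Labelled standards can correct a loss, but they cannot restore a vanished peak. I could end up calculating intake mostly from substituted values.

I will elute by sonicating for 30 seconds in 2 mL of plain acetone, which needs no base. Acetonitrile recovers about as much, but it is less precise and slower to dry. I will filter through nylon, evaporate and redissolve in 200 µL of methanol.

I cannot assume that acetone removes everything. While the draft's basic step remains, I will keep all fractions, loading supernatant included, from spiked milk and a blank, and add labels only after collection. I will compare each with the spike, scaled to the portion of extract loaded, and chase any large unbound or missing amount first.

Then I will calculate intake from the acetone, including the basic eluate if it holds much, with labels added before extraction for the real samples.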